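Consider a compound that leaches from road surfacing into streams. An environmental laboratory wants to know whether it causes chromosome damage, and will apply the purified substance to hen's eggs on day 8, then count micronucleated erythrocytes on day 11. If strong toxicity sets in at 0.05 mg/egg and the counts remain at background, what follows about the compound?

Begin with the fact that only living embryos supply counts. Let L be the highest dose leaving at least 40% viable, and D the lowest dose that would measurably increase micronuclei. Detection requires L to be at least D. Toxicity locates L but does not locate D, so flat counts fit either an inactive compound or a genotoxin whose D exceeds L.

The second case probably explains why benzo[a]pyrene tests negative on day 8, and it suggests raising L. On day 9, L is about ten times higher for benzo[a]pyrene and twice as high for potassium dichromate, and both are detected. Older embryos or a shorter sampling interval might also shift D. The experimental footing is narrow, so other compounds need not follow.

The procedure is the same under either explanation. Measure L afresh on day 9 by stepping upward from its day-8 value, give single doses up to that limit, and compare day-11 counts with solvent controls. The practical trigger is a negative capped below about 1 mg/egg. At 0.05 mg/egg, this compound needs that retest before classification.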